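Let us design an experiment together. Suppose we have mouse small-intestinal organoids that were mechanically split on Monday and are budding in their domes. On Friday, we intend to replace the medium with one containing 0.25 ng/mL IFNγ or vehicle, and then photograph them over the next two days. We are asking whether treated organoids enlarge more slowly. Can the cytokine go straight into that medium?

Yes, it can. The time to worry is just after mechanical passaging, when a normally tolerated amount of IFNγ can reduce the number of fragments that become organoids. People easily mistake that for inhibited growth, which is why we hold the cytokine back from a fresh seeding.

Now look at our calendar. By Friday, these cultures have had four days to establish, and replacing their medium does not break them up again. An extra pause would buy us nothing. We mix in the IFNγ, feed the wells, and compare their enlargement with vehicle.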